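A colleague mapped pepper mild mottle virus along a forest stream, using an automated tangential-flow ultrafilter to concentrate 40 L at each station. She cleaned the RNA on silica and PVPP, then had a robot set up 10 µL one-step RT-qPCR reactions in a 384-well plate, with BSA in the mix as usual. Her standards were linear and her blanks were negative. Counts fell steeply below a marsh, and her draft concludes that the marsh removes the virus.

That conclusion is premature. Marsh humics concentrate with the virus and can survive both columns, and BSA may scarcely relieve their inhibition. Clean standards cannot reveal this. She should rerun everything with T4 gene 32 protein at 25 ng/µL alongside 400 ng/µL non-acetylated BSA, both final. The added protein probably helps reverse transcription and can win back several cycles. Published experience is limited and mixed, so she should spike target RNA into extracts and water, with and without it, and see whether the extracts' delay shrinks to about two cycles or less.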